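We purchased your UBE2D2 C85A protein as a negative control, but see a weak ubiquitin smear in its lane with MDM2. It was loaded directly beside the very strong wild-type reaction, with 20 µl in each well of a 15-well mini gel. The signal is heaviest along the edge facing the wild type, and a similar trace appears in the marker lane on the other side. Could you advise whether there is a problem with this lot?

This looks much more like spillover from the wild-type lane than a problem with the lot. The signal is strongest on the edge facing that reaction and also appears in the marker lane, which contains no enzyme. C85A lacks the catalytic cysteine, so it cannot accept ubiquitin from E1, and 20 µl is near or above the capacity of many 15-well mini gels.

To confirm this, please rerun your remaining samples with these changes:

- Load 10 µl or less per well, slowly, or use a 10-well gel.
- Leave one or two lanes containing only 1x sample buffer between the wild type and the controls.
- Load the wild type last with a fresh tip, diluted about fivefold, and start the run promptly.

If you set up fresh reactions, include one without E2 and pipette the mutant before opening the wild-type stock. A clean C85A lane means you can carry on using the lot. An equal smear in the C85A and no-E2 lanes points to background from another component, such as already ubiquitinated MDM2.

Should the well-separated C85A lane still exceed the no-E2 control, try an unopened aliquot if you have one, as a trace of wild-type E2 can produce chains. If that also gives a smear, please send us the lot number, reaction conditions and uncropped blot so we can investigate.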